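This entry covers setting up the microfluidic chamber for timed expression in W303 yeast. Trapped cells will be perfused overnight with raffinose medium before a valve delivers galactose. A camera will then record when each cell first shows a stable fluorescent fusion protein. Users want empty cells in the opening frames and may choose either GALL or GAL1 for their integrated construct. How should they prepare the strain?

The overnight raffinose perfusion gives a stable protein time to accumulate before the valve opens.

1. Integrate one verified copy of full-length GAL1 driving the fusion. GALL leaks more in raffinose, despite inducing about 50-fold less strongly.
2. Keep stocks on glucose, which represses the promoter tightly, and reserve raffinose for run preparation.
3. Assess any substitute promoter with a degron-free reporter in the perfusion medium, subtracting reporter-free cells, because glucose or a degron hides this leak.
4. Start the run with the GAL1 strain, allowing extra frames for its longer lag.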